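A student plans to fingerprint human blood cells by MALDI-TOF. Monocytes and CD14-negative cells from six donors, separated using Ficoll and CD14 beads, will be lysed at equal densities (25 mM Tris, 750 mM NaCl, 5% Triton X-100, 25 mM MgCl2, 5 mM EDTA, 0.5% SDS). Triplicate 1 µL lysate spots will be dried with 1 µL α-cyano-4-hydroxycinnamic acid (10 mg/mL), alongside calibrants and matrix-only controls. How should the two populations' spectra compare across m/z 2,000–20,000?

Direct MALDI fingerprinting was developed on washed cells, microbial colonies and simple acid–solvent extracts. It relies on there being little nonvolatile material besides the cells, so that proteins can enter growing matrix crystals and ionise efficiently.

These lysates lack that property. Each microlitre delivers roughly 50 µg of Triton X-100, 44 µg of NaCl and 5 µg of SDS against only 10 µg of matrix. Triton leaves a film that disrupts crystallisation, SDS binds proteins and strongly suppresses their signals, and salt forms a crust and spreads any remaining signal across adducts. The matrix tolerates modest contamination, but the detergents here are tens of times above comfortable levels, and nothing removes them. Clean calibrant and matrix-only spots would look normal despite this failure.

Both populations will therefore most likely give few or no usable protein peaks, with perhaps some detergent or cluster signals at the low end. Any resemblance would reflect the buffer rather than the cells. The student should instead spot washed intact cells directly with matrix in acidified 50% acetonitrile, or use a formic acid–acetonitrile extract. Existing lysates would need both detergent removal and desalting, and mixing calibrant with lysis buffer would quickly confirm the suppression.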